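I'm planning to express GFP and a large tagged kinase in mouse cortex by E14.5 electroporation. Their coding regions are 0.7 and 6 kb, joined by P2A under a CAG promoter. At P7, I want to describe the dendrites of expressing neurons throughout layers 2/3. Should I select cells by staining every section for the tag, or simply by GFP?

A small marker standing in for a large effector can be unreliable in this preparation. DNA molecules of different sizes probably penetrate the ventricular wall to different depths during the pulses. With separate plasmids, the larger ends up mainly in later-born, superficial neurons, while the smaller also appears alone in earlier-born, deeper ones.

That sorting requires two molecules free to move independently. Your coding regions are joined in one reading frame on one plasmid, so their individual lengths cannot separate them. However far that plasmid travels, a cell receiving the GFP gene receives the kinase gene too. Select by GFP as usual, and include the deep green neurons along with the superficial ones.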